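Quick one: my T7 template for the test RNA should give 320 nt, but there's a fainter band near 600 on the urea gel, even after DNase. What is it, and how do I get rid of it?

It is most likely a self-extended transcript. T7 polymerase can rebind the finished RNA, whose 3′ end folds back and primes synthesis of a complementary strand, giving up to twice the length. A template with a 3′ overhang can produce something similar by letting the polymerase turn onto the other strand.

To check, heat a small amount in at least 50% formamide with EDTA at 95 °C for 3 minutes, chill it, and run the gel hot. If the band disappears, it was just a dimer or incompletely denatured RNA. Run the template on agarose too, since a longer PCR product or incompletely cut plasmid can also give a longer transcript.

For the next batch, use a gel-purified template with blunt ends or 5′ overhangs, avoiding enzymes such as PstI, KpnI and SacI. Stop transcription after 1 to 2 hours and try half as much polymerase, because self-extension increases as RNA accumulates. If it persists, a thermostable T7 polymerase at about 50 °C usually reduces it.

To rescue this batch, cut out the 320 nt band, elute overnight at 4 °C in 0.3 M sodium acetate with 1 mM EDTA, and ethanol precipitate. Ordinary spin columns won't separate the two. A faint band is tolerable for a rough test, but remove it for quantitative work or anything going into cells.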